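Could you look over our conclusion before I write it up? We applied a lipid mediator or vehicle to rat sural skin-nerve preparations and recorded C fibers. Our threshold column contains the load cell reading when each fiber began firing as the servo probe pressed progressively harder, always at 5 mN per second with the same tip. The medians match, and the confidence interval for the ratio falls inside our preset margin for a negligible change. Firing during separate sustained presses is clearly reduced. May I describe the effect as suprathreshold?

The usual argument rests on matching threshold medians, and it fails when widely spaced filaments round different thresholds to one value. Your readings came from continuously rising, controlled force, so that rounding is absent, and your interval already excludes a meaningful shift.

Go ahead with the write-up. Show the individual thresholds, give their ratio and confidence interval beside your preset margin, and plot sustained firing against force. State the tip size and loading rate. You can conclude that the mediator reduced suprathreshold firing while preserving C-fiber threshold under these conditions, without further recordings.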